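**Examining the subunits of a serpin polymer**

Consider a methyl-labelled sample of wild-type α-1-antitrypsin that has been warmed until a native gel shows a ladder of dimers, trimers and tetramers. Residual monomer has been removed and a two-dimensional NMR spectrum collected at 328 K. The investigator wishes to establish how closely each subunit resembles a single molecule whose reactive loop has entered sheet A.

The protease used to make the monomeric standard largely determines the answer. Chymotrypsin is the proper choice because it cleaves the canonical P1–P1′ bond, allowing the whole strand to insert. Glu-C gives far more product, but hydrolyses P5–P4. The resulting four-residue vacancy displaces nearby methyl resonances by up to some 0.3 ppm, so the polymer appears less like the inserted state than it is.

Begin with ample protein, as much will become covalently bound to the enzyme, and try the reaction at small scale. Combine bovine chymotrypsin and antitrypsin in a 2:3 molar ratio. After a night at 37 °C, block the enzyme with inhibitors. Purify by anion exchange, using 20 mM Tris (pH 8.0) and a 0–1 M NaCl gradient, and retain fractions containing only free cleaved protein by SDS-PAGE.

Acquire the standard at 328 K in the polymer's buffer, and plot Δδ = √[ΔδH² + (ΔδC/4)²] on the structure. Small heat-induced polymers should superimpose almost exactly, whereas those formed in denaturant may not.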